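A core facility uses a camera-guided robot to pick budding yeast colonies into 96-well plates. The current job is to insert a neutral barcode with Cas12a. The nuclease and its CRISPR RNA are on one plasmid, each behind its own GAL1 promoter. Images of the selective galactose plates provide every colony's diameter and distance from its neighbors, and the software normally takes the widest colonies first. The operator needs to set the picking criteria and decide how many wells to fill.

A run on the default settings would fill the wells with the colonies least likely to carry the barcode. Better settings follow from what happens to the plasmid.

A cell with an intact plasmid bears the costs of making Cas12a and repairing the break, so it grows slowly even when the insertion is harmless. If the two GAL1 copies recombine, the cell probably loses part of its editing machinery while keeping the marker. It then grows freely under selection. Sorting by greatest diameter therefore concentrates failures.

Reverse the preference. Image sparse plates after four to five days at 30°C, exclude the large class, and accept small colonies with ample space around them.

To derive the well count, genotype twelve small colonies and call the edited fraction p. All n further picks fail with probability (1 − p)^n. Setting this to 0.05 gives n = ln(0.05)/ln(1 − p), rounded up, or nine wells if p is 0.3.

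The size rule rests on only a few related vectors, so have the robot collect several large colonies separately for comparison.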